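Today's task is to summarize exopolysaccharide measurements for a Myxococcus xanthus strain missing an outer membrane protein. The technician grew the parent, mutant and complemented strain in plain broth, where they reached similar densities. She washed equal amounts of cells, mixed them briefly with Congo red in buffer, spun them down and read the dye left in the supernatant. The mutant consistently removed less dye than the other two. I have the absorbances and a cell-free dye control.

I would worry about toxicity if this envelope mutant had grown on Congo red, since poor growth can pass for poor exopolysaccharide production. These cells met the dye only after harvest, in equal amounts, so growth inhibition cannot explain the difference.

I'll do the standard calculation. Using buffer-blanked readings, the fraction bound is one minus the ratio of supernatant absorbance to cell-free control absorbance. I'll compare strains across replicates and report lower binding, restored by complementation, as consistent with reduced exopolysaccharide.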